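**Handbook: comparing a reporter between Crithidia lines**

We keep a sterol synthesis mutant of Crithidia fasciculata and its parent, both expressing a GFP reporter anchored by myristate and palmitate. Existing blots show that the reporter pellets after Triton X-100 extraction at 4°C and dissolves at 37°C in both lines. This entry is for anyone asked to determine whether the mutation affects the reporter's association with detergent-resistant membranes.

Make the comparison at an intermediate temperature. Cold extraction can leave even weakly associated protein in the pellet, while 37°C releases even strongly associated protein. The existing blots could therefore conceal a large difference.

1. Pilot several temperatures around 20°C on the parent. Choose one where the reporter just begins to dissolve, because weakened association should give way there while normal association mostly holds. Evidence for 20°C itself is thin. Fix temperature and timing before testing the mutant.
2. Prepare reporter cells and cytosolic GFP controls of each line for 4°C, the chosen temperature and 37°C. The extremes confirm that the assay works.
3. Resuspend washed, mid-log cells at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, already at temperature. Incubate for 10 minutes. Use a controlled block, since drift near the transition can imitate a strain difference.
4. Spin at 1,000 × g for 5 minutes and save the supernatant. Resuspend the pellet in 150 µL of extraction buffer to keep the fractions comparable.
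5. Clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature to remove remaining particles.
6. Add 50 µL of 4× sample buffer per fraction, denature at 95°C for 5 minutes, and load 35 µL for western blotting.
7. Calculate pellet/soluble ratios from background-subtracted bands. Compare the intermediate-temperature ratios by Welch's t-test, using at least three biological replicates.

The parent's reporter must pellet at 4°C and dissolve at 37°C. Persistent insolubility suggests aggregation or cytoskeletal binding, which makes the assay unsuitable. Pelleted cytosolic GFP suggests incomplete lysis or carryover.

A shift confined to the middle temperature means association is weakened but still present. It cannot separate altered lipids, changed anchoring proteins and reduced acylation. Confirm membrane localization by microscopy, and treat detergent resistance only as a proxy for rafts.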